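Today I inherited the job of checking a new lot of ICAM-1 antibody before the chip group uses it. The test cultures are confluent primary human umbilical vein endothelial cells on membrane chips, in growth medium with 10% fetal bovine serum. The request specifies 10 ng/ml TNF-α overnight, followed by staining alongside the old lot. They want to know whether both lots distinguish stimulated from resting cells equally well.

Most people would simply use the requested 10 ng/ml, and that is right here. I would titrate upward from 1 pg/ml if these were serum-free, stem-cell-derived EECM-BMEC-like cells receiving TNF-α, IL-1β and IFN-γ together, because those can be lost at only 50 to 100 pg/ml each. Mine are umbilical vein cells in serum receiving TNF-α alone, for which this dose routinely gives strong activation with the monolayer retained. I will stimulate tonight, stain treated and resting chips with both lots tomorrow, and compare them at identical imaging settings.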